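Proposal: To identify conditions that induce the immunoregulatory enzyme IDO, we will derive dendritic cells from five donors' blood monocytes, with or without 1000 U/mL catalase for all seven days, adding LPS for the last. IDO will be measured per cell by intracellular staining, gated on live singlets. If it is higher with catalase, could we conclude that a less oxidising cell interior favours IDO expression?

Review: Unequal cell yield would ordinarily be a concern, but a per-cell readout on live events avoids it. My reservation is the leap from prolonged extracellular removal to intracellular scarcity. It holds if the source stays constant, and differentiating cells need not oblige.

Here the removal is by catalase, and the source is the same cell whose IDO you stain. You might end up recommending antioxidants to induce an enzyme that they actually suppress.

Although the evidence is limited, this regimen can raise the oxidant signal inside dendritic cells while lowering peroxide outside, probably through a compensatory increase in production. The mitochondrial antioxidant MitoQ can also reduce IDO in such cells. Please add paired measurements of medium peroxide (Amplex UltraRed with peroxidase) and cellular oxidants (CellROX). Include MitoQ and vehicle in both arms, working from 20 nM to a dose that reduces fluorescence and preserves viability. If MitoQ cancels the rise in IDO, the supported conclusion is that more intracellular oxidant favours its expression.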